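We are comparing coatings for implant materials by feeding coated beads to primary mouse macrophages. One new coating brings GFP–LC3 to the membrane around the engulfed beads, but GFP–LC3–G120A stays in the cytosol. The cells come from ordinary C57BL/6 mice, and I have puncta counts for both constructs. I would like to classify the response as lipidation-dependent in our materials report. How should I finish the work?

Repeat the assay in macrophages that cannot lipidate LC3 before you classify the coating. Yours still make native lipidated LC3, which might crowd the mutant off the membrane. Using more mice would leave that ambiguity intact.

1. Prepare macrophages from myeloid Atg5-knockout mice and control littermates. Deletion can be incomplete, so confirm that LC3-II is absent even after chloroquine.
2. Introduce each construct separately into each genotype, and apply vehicle, beads or two hours of starvation. Only control cells carrying normal GFP–LC3 should respond to starvation.
3. Subtract each combination's own vehicle count from its treated count, because p62 aggregates can raise the knockout background.
4. Verify that knockouts engulf the beads and that puncta lie on the surrounding membrane.

If both constructs reach that membrane in knockouts, lipidation is unnecessary. If only the normal construct in control cells does, your classification is supported. If the normal construct alone responds in knockouts, look for remaining lipidation.

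Evidence for this masking is limited to one human cell line, so your original reading may hold.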